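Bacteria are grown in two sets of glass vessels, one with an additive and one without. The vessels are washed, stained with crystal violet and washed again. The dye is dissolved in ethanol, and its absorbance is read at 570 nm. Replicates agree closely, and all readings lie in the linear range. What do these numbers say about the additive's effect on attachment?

Let a biofilm bind a dye mass M, of which ethanol releases a fraction r. For volume V, dilution factor D and standard-curve slope k, the blank-corrected absorbance is A = krM/(VD). With identical handling, it follows that

A(treated)/A(control) = [M(treated)/M(control)] × [r(treated)/r(control)].

The absorbance ratio equals the bound-dye ratio only when recoveries match. An additive that changes the layer's density or composition can change r. If M doubles while r halves, the readings are identical. Neither replication nor linearity exposes this, since both concern dye that left the wall. We must therefore measure the remainder, (1 − r)M, in the same vessels.

1. Wash three times with water, stain for two minutes with 0.05% crystal violet, and wash three more times.
2. Shake gently for one hour in enough ethanol to reach all the stain, about 5 mL per 30 mL vial. Read at 570 nm.
3. Drain the vessels and inspect them against white.
4. Give every vessel, however clean it looks, an equal volume of 10% (v/v) acetic acid for one hour. Read at 570 nm against that acid. If color persists, repeat for all groups until readings approach the blank.
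5. Subtract readings from uninoculated vessels processed with and without the additive.
6. Find k from standards in each solvent, because absorbance depends on the solvent. Each fraction's mass is ADV/k.
7. Sum the masses to estimate M, and divide the ethanol mass by M to estimate r. Compare and report both fractions and the totals.

Ethanol alone suffices if r is near one or equal across groups. Staining can be called unchanged only if the confidence interval for the difference in M excludes meaningful effects. Because M includes dye bound to matrix, claims about cell numbers need an independent measurement.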